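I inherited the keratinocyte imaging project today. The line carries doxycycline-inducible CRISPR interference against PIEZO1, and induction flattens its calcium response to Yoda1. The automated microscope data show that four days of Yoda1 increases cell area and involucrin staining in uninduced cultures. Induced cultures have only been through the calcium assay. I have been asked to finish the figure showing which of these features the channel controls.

A calcium trace reports minutes of channel activity, whereas my images accumulate whatever the compound does over four days. Such slow effects often go when PIEZO1 goes, but some can linger even when early responses shrink. Other groups' experience is inconsistent, so I must check these keratinocytes myself.

Above all, I need images of induced cells. I will plate PIEZO1-guide and scrambled-guide cultures together, both on doxycycline, with several Yoda1 doses and time-matched vehicle, on three separate occasions. Sister wells will provide early RNA and confirm that the top-dose calcium response stays absent while ATP still works. I should also compare baselines, since knockdown alone could alter cell area.

Area, involucrin and each transcript get separate retained fractions: R = log(treated/vehicle in knockdown) / log(treated/vehicle in scrambled). I will report intervals and test genotype by treatment, matching on experiment. Features with a strong control response and R near zero can be assigned to the channel.

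A higher R would be ambiguous, because interference can leave working channels. I will need validated null clones before I label anything off-target.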